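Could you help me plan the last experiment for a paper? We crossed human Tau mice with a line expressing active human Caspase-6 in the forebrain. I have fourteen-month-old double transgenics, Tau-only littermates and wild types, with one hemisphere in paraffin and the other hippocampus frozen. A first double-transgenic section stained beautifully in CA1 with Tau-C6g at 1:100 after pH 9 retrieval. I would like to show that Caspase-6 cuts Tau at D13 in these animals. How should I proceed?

Base the experiment on a denaturing western blot of the frozen hippocampi. Under your staining conditions, Tau-C6g also labels wild-type brain, although mouse Tau lacks the epitope. An unidentified target could explain your whole CA1 signal, so describe it only as immunoreactivity.

1. Homogenize tissue from all three genotypes in RIPA buffer containing protease and phosphatase inhibitors.
2. Prepare the essential standard. Incubate about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C, for one hour and for four hours. Reserve undigested Tau.
3. Prepare a control for missed cleavage. Heat lysate containing human Tau to 95°C for five minutes and spin it to remove endogenous caspases. Acetone-precipitate the Tau-containing supernatant, redissolve it in caspase buffer, and digest 100 µg as above, keeping some undigested.
4. Separate the controls and about 20 µg of each lysate by SDS-PAGE, then transfer. Apply Tau-C6g overnight at 4°C, diluted to detect digested but not intact recombinant Tau. Use a light-chain-specific secondary, since mouse heavy chains migrate near Tau.
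5. Probe parallel membranes for total Tau and with Tau12, whose epitope spans the cut. Losing Tau12 signal while retaining total Tau supports N-terminal cleavage in your digests.
6. Call a mouse positive if it has a Tau-sized Tau-C6g band that wild-type brain and undigested recombinant Tau lack. To credit Caspase-6, you also need more signal than in Tau-only littermates.

Empty lanes will not rule cleavage out, especially if your digested brain control is empty too. Tau-C6g can recognize the recombinant fragment yet miss cleaved brain Tau. Masking by modifications is an untested explanation, and detection of in vivo cleavage remains unproven.

The evidence behind this advice is thin and qualitative. Different staining conditions might work, but require blank wild-type sections and loss of signal after preadsorption with cleaved Tau before relying on them.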